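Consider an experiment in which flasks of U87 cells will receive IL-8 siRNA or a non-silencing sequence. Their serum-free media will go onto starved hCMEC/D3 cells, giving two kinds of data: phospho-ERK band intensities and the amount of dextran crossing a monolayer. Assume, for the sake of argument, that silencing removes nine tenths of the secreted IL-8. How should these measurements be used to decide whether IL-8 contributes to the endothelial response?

Most people would first apply both media as collected and subtract one response from the other. To see why that may fall short, follow how the difference arises.

Let C be the IL-8 concentration in control medium, so that knockdown medium contains C/10. Cells have a maximum response, which we can illustrate with the simple curve R = c/(K + c). Here c is the concentration applied, and K is the concentration giving half the maximum.

If C and C/10 both lie far above K, both responses approach 1 and the subtraction yields almost nothing. Now dilute both media by a factor d. The responses become C/(dK + C) and C/(10dK + C). The concentrations still differ tenfold, but as dK approaches C, the responses move off the plateau and separate. Both media must be diluted equally, or the dilution itself would create a difference.

Saturation is only one possible cause of masking, and evidence that the effect is lost at full strength is slight, so measure both strengths. U87 medium does activate ERK even at 1:50, and at 1:20 IL-8 knockdown reduces permeability and partly lowers phospho-ERK. The procedure follows from this.

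1. Equalise producer cell numbers, and confirm depletion by ELISA for several independent siRNAs.
2. Run control and knockdown media in parallel, undiluted and at 1:20, with a serum-free baseline.
3. Read phospho-ERK at 5 minutes and passage of 40 kDa FITC-dextran, at 1 mg/mL, at 1 hour.
4. Calculate and report control minus knockdown for each strength.
5. If neither gap appears, try changing d until the control response is partial. Failing that, preincubate the medium with IL-8 neutralising antibody at 2 µg/mL.
6. If the gap appears only on dilution, supply the missing IL-8 as recombinant protein, which here means 0.9C/20. If the response returns to the control level, assign the gap to IL-8 at that dose.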